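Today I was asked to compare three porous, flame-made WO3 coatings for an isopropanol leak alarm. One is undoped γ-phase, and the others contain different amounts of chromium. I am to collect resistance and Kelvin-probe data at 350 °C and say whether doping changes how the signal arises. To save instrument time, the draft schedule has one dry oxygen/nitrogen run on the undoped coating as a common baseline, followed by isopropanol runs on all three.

Give every coating its own oxygen test, and compare them by their separate isopropanol slopes. That is the change I need to request, since the undoped γ-phase is a risky baseline. Its resistance and work function can trace a non-monotonic curve as oxygen varies, conceivably because molecular adsorbates add dipoles. The cause isn't settled, but an arbitrary line would contaminate all three comparisons, and a good line would not automatically transfer between compositions.

After checking the instrument on SnO2, I'll cycle each coating through 0–20% oxygen. I'll fit only those showing reversible increases in both signals and a straight ln R versus φ plot.

Next come 0.5–30 ppm isopropanol steps in dry air, which may be log-linear even where oxygen isn't. I'll extract m from ln(R/R_air) = Δφ/(mkT), using 53.7 meV for kT. Values around one would fit depletion control, although proportional dipole changes could be hidden there. If a doped coating falls far below one, I'll rule out probe noise and ask for spectroscopy before proposing another mechanism.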